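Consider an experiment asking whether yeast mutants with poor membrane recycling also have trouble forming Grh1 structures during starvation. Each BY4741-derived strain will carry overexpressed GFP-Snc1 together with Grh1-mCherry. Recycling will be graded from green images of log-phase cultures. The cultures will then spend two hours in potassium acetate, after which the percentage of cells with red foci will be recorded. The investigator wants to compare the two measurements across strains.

Use both reporters as proposed, and score each at its intended stage. GFP-Snc1 is an established recycling reporter in growing cells, where an overexpressed construct gives a bright bud membrane.

The choice of v-SNARE does matter when the aim is to follow its compartments into acetate starvation. Weakly expressed GFP-Snc1 then becomes diffuse in nearly all cells, although GFP-Snc2 still marks a few enlarged puncta. Counting Snc1 foci would make persisting compartments seem to vanish. In the present design, however, the green measurement is finished before starvation begins, and starved cells are judged by Grh1-mCherry. Any later loss of Snc1 foci enters neither result.

The work proceeds as follows.

1. Grow the parent and the mutants to mid-log phase in the same medium, with independent cultures of each strain.
2. Mount a sample in growth medium and record GFP images, keeping the settings constant across strains.
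3. Among cells with buds of comparable size, count those with clear bud membrane fluorescence. Divide by the number examined to obtain the recycling score.
4. Record red images of the same samples to establish the Grh1 pattern before starvation.
5. Wash the remaining cells, resuspend them in 2% potassium acetate, and incubate for two hours. Stagger the transfers so that every strain starves for the same time.
6. Collect red stacks through the whole cell depth. Select cells in transmitted light, so that those without foci are included.
7. Apply one definition of a focus throughout, and divide the number of cells with Grh1 foci by the total examined.
8. Plot that fraction against the recycling score for each culture, with the parent as the reference.

Each axis of this plot rests on a reporter suited to the moment at which it was read. No additional SNARE fusion is needed, and the experiment should go ahead with the planned strains.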